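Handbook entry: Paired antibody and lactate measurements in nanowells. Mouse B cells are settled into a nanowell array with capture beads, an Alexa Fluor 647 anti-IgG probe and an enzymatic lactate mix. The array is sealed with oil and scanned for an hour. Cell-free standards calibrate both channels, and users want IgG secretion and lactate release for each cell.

1. Load live cells, including your most activated, with and without lactate mix. In droplets, cells and mix together can destroy this dye, sometimes in over half of occupied compartments. Sealed wells need checking too, and cell-free standards cannot reveal the problem.
2. Scan every ten minutes and extract whole-well intensity, because bead-to-background ratios can hide fading. Empty neighbors control for photobleaching.
3. Before calculating secretion, compute loss (%) = 100 × (first intensity − lowest later intensity) / first intensity. Flag values above the median plus three standard deviations of occupied, mix-free wells, which define normal variation. Rule out tracking and stitching errors.
4. Run cell-free mix with added lactate to test the chemistry alone. To test for oxidation, give cells 10 mM N-acetylcysteine for 30 minutes beforehand and alongside the mix, looking for baseline flagging. Keep this diagnostic, since it may disturb cells and lactate chemistry.
5. Report each condition's flagged fraction and mark its IgG unmeasurable, never zero, because the probe has failed.
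6. Compare unflagged cells' secretion with the mix-free array, since exclusion favors low lactate producers. If many wells fade, take population IgG from that array.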